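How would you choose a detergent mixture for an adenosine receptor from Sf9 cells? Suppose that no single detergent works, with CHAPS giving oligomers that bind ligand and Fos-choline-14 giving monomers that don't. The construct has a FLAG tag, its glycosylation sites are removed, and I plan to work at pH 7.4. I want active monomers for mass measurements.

Variable glycans would normally complicate mass measurements, but your construct takes care of that.

The difficulty is that you have two requirements pulling on one recipe. Optimising for activity alone pushes a blend towards its kinder component, and can quietly give away what the tougher component was there to achieve.

In your case, chasing binding would favour CHAPS, and you might end up weighing clusters and calling them the receptor's natural state. Melatonin receptor MT1 reverts to oligomers or aggregates in CHAPS-rich mixtures, probably because it is incompletely freed from lipid. Yours may do likewise, but that needs testing.

Borrow the MT1 recipe as a start: 0.25% Fos-choline-14 plus 0.1% CHAPS to extract, then 0.1% of each on the columns. Don't let Fos-choline-14 fall below CHAPS by weight, and don't raise CHAPS to its 0.5% critical micelle concentration, as micelles are already present. Assay binding across the size-exclusion profile and check particle size by negative stain. With Fos-choline-14 fixed, settle on the lowest CHAPS that leaves the monomers active.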